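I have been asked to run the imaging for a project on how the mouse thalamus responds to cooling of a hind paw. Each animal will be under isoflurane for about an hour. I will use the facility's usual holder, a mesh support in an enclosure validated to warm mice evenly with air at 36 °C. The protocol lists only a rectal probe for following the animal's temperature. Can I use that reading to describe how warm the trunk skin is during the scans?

I would distrust that reading if the mouse were lying on a floor heated by hot water. In those cradles, a normal rectal value can hide belly contact at 45 °C or more and a back near 35 °C. My mice will be on mesh in an enclosure already shown to warm them evenly at 36 °C. Little gradient remains between core, trunk skin and air, so the rectal value is a good guide. I will hold it at 36.3 ± 0.5 °C and follow the protocol as written.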